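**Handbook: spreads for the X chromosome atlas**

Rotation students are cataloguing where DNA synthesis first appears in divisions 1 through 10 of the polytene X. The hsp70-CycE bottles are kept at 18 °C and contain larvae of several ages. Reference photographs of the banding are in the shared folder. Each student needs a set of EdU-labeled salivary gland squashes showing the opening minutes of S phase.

1. Select larvae just short of pupation, because their natural replication has mostly ceased.
2. **Set the bath to 35 °C and heat for 30 minutes.** The standard 37 °C makes nuclei begin later and at scattered times, probably because recovery from arrested transcription varies.
3. Allow 70–90 minutes at room temperature before dissecting, labeling and fixing. The first nuclei enter around 70 minutes, and nearly all have by 90.
4. Compare your first slides with unheated controls, since these timings are approximate. Look for bright puffs and unlabeled compact bands.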